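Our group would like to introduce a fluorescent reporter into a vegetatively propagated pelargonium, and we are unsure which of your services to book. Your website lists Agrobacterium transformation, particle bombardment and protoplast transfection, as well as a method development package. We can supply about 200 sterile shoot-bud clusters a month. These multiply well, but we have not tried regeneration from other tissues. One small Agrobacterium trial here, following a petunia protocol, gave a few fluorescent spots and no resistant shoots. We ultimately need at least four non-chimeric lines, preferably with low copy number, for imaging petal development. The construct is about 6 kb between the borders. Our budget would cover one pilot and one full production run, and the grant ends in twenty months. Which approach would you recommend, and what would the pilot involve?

We recommend booking the method development package as your pilot, followed by Agrobacterium transformation for production. Your fluorescent spots suggest that DNA can get in, so the likelier obstacles are regeneration from those cells and selection. A 6 kb insert is routine, and Agrobacterium generally gives fewer copies than bombardment. Protoplasts would suit only a quick construct check.

We would propose a pilot of about five months:

1. We would compare regeneration from petioles, young leaves and sliced clusters on a few media, starting around 1 mg/L BA or zeatin with 0.1 mg/L auxin. Adventitious shoots are preferable because existing buds often give chimeras.
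2. In parallel, we would find the lowest selection dose that blocks untransformed shoots, since petunia doses may not suit your cultivar.
3. We would test two strains, such as EHA105 and LBA4404, on the best two tissues, with about 50 explants per combination, antioxidants against browning and uninoculated controls.
4. We would score fluorescence at one week, then growing fluorescent sectors and shoots at six to ten weeks.

We suggest committing to production only once two experiments have given fluorescent shoots, using that frequency to size the run. If only clusters regenerate, we would use them with repeated rounds of selection to clear chimeras. Bombardment is the fallback if delivery stays poor.

Production would take roughly months 6 to 13, aiming for 12 to 15 independent events to leave four uniform, low-copy lines, checked by digital PCR or Southern blot. Flowering should follow around months 16 to 18, so imaging time is tight, and we cannot promise four lines before seeing the pilot.

To start, please send the cultivar name, construct map, medium recipe and trial details, and begin growing some clusters into leafy shoots. Tell us if the plant is variegated or a known chimera, as regeneration could change its appearance. It is also worth imaging untransformed petals now, because their pigments may interfere with your fluorophore.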